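Anyone building artificial membranes would assume that an oil which helps one membrane seal will help another. Yet a hexadecane and silicone oil mixture that suits pure lipid can leave a lipid-polymer blend leaking, possibly by disturbing its packing. The polymer gets blamed, although hexadecane alone suits both.

Now take the repair enzyme APE1, which cuts DNA where a base is missing. Attach a peptide there, and the site seems resistant in the usual buffer. Lower the magnesium and the pH, and it is slowly cut. Nobody knows why. In each case, a recipe established for the original makes the variant look incapable.

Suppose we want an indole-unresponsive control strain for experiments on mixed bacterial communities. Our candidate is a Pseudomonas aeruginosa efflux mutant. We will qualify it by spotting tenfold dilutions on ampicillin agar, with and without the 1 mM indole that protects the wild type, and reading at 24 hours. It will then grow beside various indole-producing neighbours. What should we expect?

Here too a variant is judged under the original's recipe, so failure may reflect only a poor fit. The mutant corresponds to the blend, and the indole dose to the oil. It may well look unprotected in our test, then be protected beside a neighbour that supplies less indole. We would wrongly credit some other signal.

A mutation can shift the protective concentration without abolishing protection, and qualitative evidence puts that concentration lower for efflux mutants. With the oils, one choice suits both membranes, but we have no such assurance, so we need a series. Find a sharply inhibitory ampicillin dose for each strain. Cross it, and drug-free agar, with 0, 0.1, 0.25, 0.5 and 1 mM indole, each enclosed separately. If the mutant stays unprotected, add 0.05 and, if tolerated, 2 mM. Accept it as a control only if the whole curve is flat and restoring the gene restores protection.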